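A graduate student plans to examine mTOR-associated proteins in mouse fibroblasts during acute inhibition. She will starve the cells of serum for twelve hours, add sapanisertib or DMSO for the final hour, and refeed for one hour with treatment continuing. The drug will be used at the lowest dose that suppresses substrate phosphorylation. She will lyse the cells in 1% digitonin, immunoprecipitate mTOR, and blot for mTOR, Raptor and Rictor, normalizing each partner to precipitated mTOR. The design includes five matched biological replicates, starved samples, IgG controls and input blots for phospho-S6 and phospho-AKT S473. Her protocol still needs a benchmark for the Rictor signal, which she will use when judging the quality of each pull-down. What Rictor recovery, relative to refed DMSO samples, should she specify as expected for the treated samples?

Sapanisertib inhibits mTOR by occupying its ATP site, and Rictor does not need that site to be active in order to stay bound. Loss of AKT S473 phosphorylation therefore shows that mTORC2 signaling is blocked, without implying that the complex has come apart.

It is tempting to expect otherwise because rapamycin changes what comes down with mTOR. Does the reason for that apply here? Rapamycin and its relatives recruit an extra protein, FKBP12, onto mTOR, so with one of those drugs she could not assume that either partner would be recovered normally. Sapanisertib is a small molecule sitting in the catalytic cleft, and it recruits no such protein. It will slow translation, but two hours should be too short for that to deplete the existing complexes much.

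The handling gives no reason to expect a difference either. Both groups are starved, refed and lysed in digitonin in the same way, and dividing by precipitated mTOR corrects for unequal capture.

She should specify a Rictor to mTOR ratio of about 100% of the matched refed DMSO value, within the scatter of her five replicates, even when AKT phosphorylation is strongly suppressed. Since association is also what she is measuring, she should keep a treated sample that departs from this value if its mTOR capture and the accompanying controls are sound.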